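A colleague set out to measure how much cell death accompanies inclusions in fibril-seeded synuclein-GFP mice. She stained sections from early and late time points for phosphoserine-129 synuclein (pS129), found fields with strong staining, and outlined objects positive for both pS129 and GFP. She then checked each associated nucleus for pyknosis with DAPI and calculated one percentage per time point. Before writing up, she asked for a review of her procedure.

The most important revision is to recount with GFP as the sole defining signal. A small share of inclusions carries no detectable pS129, and these often adjoin pyknotic nuclei. If that share is q, with pyknosis rates a in negatives and b in positives, the full rate is qa + (1 − q)b. Her procedure recovers only b. When b is low, even rare negatives can account for much of the death.

The percentages also need cell identities. Neurons tend to die within a week or so of forming an inclusion, while astrocytes can persist for months and become the large majority of hosts. A falling percentage could simply reflect who is left.

She should proceed as follows.

1. Record DAPI, native GFP, a cell marker and pS129 at 405, 488, 561 and 640 nm respectively, cycling through GFAP, NeuN and Iba1 on consecutive sections.
2. Choose fresh fields and outline inclusions with the pS129 display off. Look for intense GFP that is compact or flame-shaped, often with a cleared nucleus, without insisting on roundness. Derive brightness and size cutoffs from unseeded transgenics to exclude uniform somatic signal and presynaptic puncta.
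3. Trace each somatic inclusion to its nucleus through the stack. Rate pyknosis, pS129 and identity independently, keeping cells that no marker labels.
4. Give each mouse its own ratio of pyknotic hosts to all GFP-defined hosts, with breakdowns by pS129 and identity. Microglial inclusions are usually negative too and may be engulfed debris.
5. Test the negatives especially, using anti-GFP in a different channel for autofluorescence, ubiquitin or X-34 for aggregation, and cleaved caspase-3 or TUNEL for death. Keep X-34 on sections without DAPI.

The pyknosis association is unexplained and qualitative, and the survival times describe one high-expressing line, so she should rely on her own measured breakdowns.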